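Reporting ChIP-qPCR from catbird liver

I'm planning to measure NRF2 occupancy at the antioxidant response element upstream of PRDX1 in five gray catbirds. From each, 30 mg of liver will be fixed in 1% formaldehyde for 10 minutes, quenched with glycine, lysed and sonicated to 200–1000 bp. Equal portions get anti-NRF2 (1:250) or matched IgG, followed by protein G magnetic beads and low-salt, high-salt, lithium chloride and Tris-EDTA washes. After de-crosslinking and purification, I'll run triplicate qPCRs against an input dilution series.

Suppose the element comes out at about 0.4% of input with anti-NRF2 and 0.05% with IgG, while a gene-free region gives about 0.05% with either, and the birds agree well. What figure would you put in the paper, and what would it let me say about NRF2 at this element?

Let's first see whether we run out of template. Roughly, 30 mg of liver holds 3–5 million nuclei, at about 2.5 pg of DNA each, giving around 10 µg. After losses and splitting, we might have two million copies of the locus per immunoprecipitation. Then 0.4% is about 8,000 copies and 0.05% about 1,000. With a twentieth in each well, we compare 400 copies with 50, both measurable and three cycles apart. The dilution series should reach that low. Antibody is unlikely to run out either, since even 1 µg is about four trillion molecules, against perhaps tens of billions of NRF2 molecules.

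Next, could something other than binding give us eightfold enrichment? Open promoter chromatin can be sticky, but IgG recovers the same amount at the element as at the gene-free region. The antibody also adds no background at that region. A cross-reacting promoter protein remains possible, especially with an antibody raised against mammalian NRF2, so we should check epitope conservation, but enrichment at a predicted response element makes NRF2 the likelier source.

We should also remember that bird red cells are nucleated, so trapped blood adds input DNA while probably adding little signal. If they supplied a quarter of the nuclei, the remaining cells would give about 0.53%, which leaves the interpretation intact. Incomplete crosslinking and capture likewise reduce recovery, so 0.4% does not tell us what fraction of sites is occupied.

We would report 0.4% of input for anti-NRF2 against 0.05% for IgG, corrected for the input fraction, plotting all five birds with the gene-free region alongside. We can describe this as about eightfold enrichment over both controls. It supports NRF2 association with the region containing the PRDX1 element in catbird liver, to within several hundred base pairs to a kilobase. It does not establish contact with that exact motif or an effect on transcription.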